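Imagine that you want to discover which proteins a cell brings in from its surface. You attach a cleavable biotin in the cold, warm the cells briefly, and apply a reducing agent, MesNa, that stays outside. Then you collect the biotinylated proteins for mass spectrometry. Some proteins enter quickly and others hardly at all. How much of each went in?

You'll be tempted to count everything collected. But some outside label survives, and if 2% survives while 2% enters, half your signal is false. Different labs find different amounts, so strip cells you never warmed and compare their signal with your uptake.

Where that leftover matters, hide it with free streptavidin on intact cells, and wash thoroughly before breaking them open. Check that background goes down while uptake, after subtraction, stays put. Where it's negligible, skip the streptavidin. In both cases, process a never-warmed control identically and subtract it.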